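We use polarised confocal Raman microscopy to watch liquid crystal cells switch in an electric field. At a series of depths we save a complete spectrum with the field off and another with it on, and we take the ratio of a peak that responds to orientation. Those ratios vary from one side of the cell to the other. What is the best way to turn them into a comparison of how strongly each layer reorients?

Normalise every spectrum to a polarisation-insensitive band of the liquid crystal itself before you take any ratio. For 5CB, that means dividing the peak near 1605 cm⁻¹ by the one at 625 cm⁻¹. Then divide the normalised field-off value by the normalised field-on value at each depth, and compare those results.

The reason is that a stationary stage does not guarantee a stationary focus. As the molecules turn, the refractive index changes, and the sampled volume moves and changes shape. Each layer gains or loses signal by its own factor, which can convincingly imitate a difference in surface anchoring. A reference band from the same volume experiences that factor too, so dividing removes it.

Test your reference by sweeping the polarisation angle on an evenly aligned cell without twist, and reject it if its intensity oscillates. Include its noise in your uncertainties. Any variation left beyond those uncertainties supports unequal reorientation, whereas variation that vanishes came from the optics. Even a flat profile may conceal a very thin layer held at a surface.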